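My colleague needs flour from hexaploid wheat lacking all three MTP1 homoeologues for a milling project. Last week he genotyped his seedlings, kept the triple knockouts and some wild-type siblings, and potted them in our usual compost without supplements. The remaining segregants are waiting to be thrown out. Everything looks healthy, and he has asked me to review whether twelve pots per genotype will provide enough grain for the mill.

The knockout pots will probably provide none. Wheat needs MTP1 to hold surplus zinc in its stem nodes. Without it, ordinary compost loads the flowers with about three times the normal zinc, and both sexes fail. Extra pots or wild-type pollen cannot compensate. Soil with half the zinc can give normal height and still no selfed seed.

I recommend replanting now, while they are seedlings.

1. Wash every trace of compost off the roots, because a plug carries zinc with it.
2. Move knockouts and wild-type siblings into equal volumes of sand and perlite.
3. Make a feed with just 0.005 µM ZnSO₄, about a hundredth of the usual level. Add 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂ and 0.1 µM Na₂MoO₄, with 2.5 mM MES at pH 5.8.
4. Apply it three times a week through to maturity.
5. Test pollen with iodine just before anthesis. Black pollen indicates rescue, while starchless pollen and anthers of 2–2.5 mm, rather than about 4 mm, suggest toxicity. Alexander stain can colour dead pollen red.
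6. If fertility is poor, assay anther zinc before altering the feed. Normal compost-grown plants carry around 90 mg/kg, and sterile knockouts exceed roughly 230 mg/kg.

He should also save segregants with one working allele, which stay fertile in compost. Knockouts can be scarce among their progeny, so he should screen at least 30 seeds for each one wanted.

Rescued plants should set seed like their siblings, although the grain will hold only about 15 mg/kg zinc. The rescue rests on few plants of one cultivar, so he should confirm seed set before booking the mill.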